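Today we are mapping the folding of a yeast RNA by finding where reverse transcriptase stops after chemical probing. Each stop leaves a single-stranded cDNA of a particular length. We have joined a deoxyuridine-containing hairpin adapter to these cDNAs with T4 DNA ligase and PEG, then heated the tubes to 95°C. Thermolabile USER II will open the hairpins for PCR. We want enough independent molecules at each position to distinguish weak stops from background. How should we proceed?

Your next move is a column. In that heated ligation mixture, USER II opens only about a tenth of the ligated hairpins. The rest amplify poorly, so your weak stops would rest on very few molecules. Purification costs about a tenth of the product and lets you open most of what remains.

Bring each cooled 20 µL ligation to 50 µL with water. Use a silica column that retains short single strands, since early stops give short cDNAs, and elute in 16 µL water. Add 2 µL of 10× CutSmart and 2 µL of USER II at 1 U/µL, and incubate for 15 minutes at 37°C. Then purify again to remove adapter fragments that could form dimers with your primers.

You might ask why we cannot just test the enzyme on free adapter in ligation buffer. That test passes beautifully, but it does not represent a finished ligation. Nobody has established what causes the difference, so check cleavage on a ligated, heated cDNA mimic. And when you order adapters, put the deoxyuridine in the paired stem, where it is cut better than in the loop.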